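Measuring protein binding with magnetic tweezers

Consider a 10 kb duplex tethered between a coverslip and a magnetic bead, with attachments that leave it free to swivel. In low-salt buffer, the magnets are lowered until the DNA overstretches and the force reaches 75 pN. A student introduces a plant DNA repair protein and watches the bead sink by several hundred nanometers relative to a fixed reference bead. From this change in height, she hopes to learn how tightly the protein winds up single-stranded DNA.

Bead height depends on how many strands carry the force. After peeling, one strand is taut while its partner usually remains attached but slack. A protein that joins them creates two springs in parallel, and the bead sinks even if neither is wound up.

The student should first predict this movement from the extension per nucleotide:

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

In 50 mM sodium, typical values are contour length L = 0.565 nm/nt, persistence length p = 0.72 nm and stretch modulus S = 800 pN, with kT = 4.11 pN·nm. Complete coupling gives x(75) − x(37.5), about 0.05 nm/nt, or nearly 500 nm on her tether. That could explain her entire signal, and partial coupling would give less. The estimate does not hold if both strands start taut or remain paired as S-DNA.

Since not every protein bridges strands, she must then anchor one strand at both ends, digest its partner, and repeat at equal force, buffer and occupancy. Shortening that vanishes depended on the second strand. Only the single-strand data, collected at several forces, should be used to judge winding.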